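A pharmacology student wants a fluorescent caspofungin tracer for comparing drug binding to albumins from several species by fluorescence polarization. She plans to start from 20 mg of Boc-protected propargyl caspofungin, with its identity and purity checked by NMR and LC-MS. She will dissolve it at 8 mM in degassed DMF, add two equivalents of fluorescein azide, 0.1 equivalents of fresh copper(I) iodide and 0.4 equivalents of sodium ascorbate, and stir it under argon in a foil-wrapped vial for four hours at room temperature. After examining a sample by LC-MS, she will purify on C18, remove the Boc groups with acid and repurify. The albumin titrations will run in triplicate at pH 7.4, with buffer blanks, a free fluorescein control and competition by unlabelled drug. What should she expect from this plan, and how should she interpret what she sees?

The first risk is that little tracer forms. Copper(I) iodide is a sluggish catalyst without a base or ligand, and Boc protection masks the amines that might have helped. Sodium ascorbate also dissolves poorly in neat DMF. With only 0.8 mM copper, four hours could well leave mostly starting material, although some conversion is possible. The verified substrate, fresh copper and argon make bad alkyne or oxidation less convincing explanations for a stall. Fluorescent fractions would prove nothing, since excess azide also fluoresces, but LC-MS will distinguish them. It should also reveal most acid damage to the peptide during deprotection.

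The subtler risk is that a good binding curve reports on the label. Fluorescein itself binds albumin, so species differences could reflect recognition of the dye. The free fluorescein control helps, but weak binding by the dye alone does not exclude a substantial contribution once it is tethered beside a lipid tail. Displacement by caspofungin supports a shared or coupled site without showing that tracer and drug have equal affinities. Scatter and albumin fluorescence are lesser concerns, as they should be small beside a bright tracer, while pH is already fixed.

She should replace the catalyst before committing the material, using about 0.2 equivalents of copper sulfate premixed with THPTA and one equivalent of ascorbate in DMF containing enough water to dissolve them, then purifying once LC-MS shows the alkyne is consumed. She should also base the species comparison on caspofungin affinities fitted from the competition curves, allowing for each albumin's tracer affinity and for ligand depletion. Rising polarization alone demonstrates only binding of the conjugate, and where the drug fails to displace it, the tracer cannot rank that albumin.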